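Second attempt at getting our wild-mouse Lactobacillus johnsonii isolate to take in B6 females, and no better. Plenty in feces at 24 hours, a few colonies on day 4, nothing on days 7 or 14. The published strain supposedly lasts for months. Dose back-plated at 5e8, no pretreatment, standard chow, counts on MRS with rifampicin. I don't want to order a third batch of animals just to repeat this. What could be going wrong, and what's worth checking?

Most likely the resident lactobacilli already hold the niche. Many B6 colonies carry L. johnsonii, L. reuteri or L. murinus on the forestomach lining, and your time course looks like simple passage. The dose is fine, and the published persistence may reflect a different strain or different resident flora.

I'd check these in order, using the mice you have:

1. Look for competitors. Plate feces on plain MRS anaerobically at 37 °C for 48 hours and identify a dozen colonies by 16S or MALDI-TOF. Abundant lactobacilli, especially L. johnsonii, support exclusion. To open the niche, try ampicillin at 1 g/L in the water for five to seven days, allow 48 hours off, then gavage on three consecutive days.

2. Test the cost of the marker. Spontaneous rifampicin resistance usually comes from rpoB mutations, which can reduce fitness. Compete your clone against its parent in MRS, remembering that a defect may show only in vivo. If it loses, pick several fresh mutants from the earliest stock and pool the fittest.

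3. Make sure you aren't missing survivors. Spike a known number into blank feces and compare recovery on your plates with the same inoculum on plain MRS. If recovery is poor, use fresh plates, anaerobic incubation and less rifampicin. At necropsy, plate washed, homogenized forestomach too, since a small attached population may barely show in feces.

4. Consider the isolate itself. Persistence varies a lot within this species, so request the published strain as a positive control and check the paper's vendor, diet and pretreatment.

The most informative pilot is to reuse your cleared mice, if your protocol allows, with and without ampicillin, housed separately and sampled through day 21. Persistence only after pretreatment points to competition. If only the published strain lasts, the problem is your isolate or its marker.

If antibiotics are unacceptable, fall back on dosing two or three times weekly, colonizing pups through the dam, or using lactobacillus-free mice.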